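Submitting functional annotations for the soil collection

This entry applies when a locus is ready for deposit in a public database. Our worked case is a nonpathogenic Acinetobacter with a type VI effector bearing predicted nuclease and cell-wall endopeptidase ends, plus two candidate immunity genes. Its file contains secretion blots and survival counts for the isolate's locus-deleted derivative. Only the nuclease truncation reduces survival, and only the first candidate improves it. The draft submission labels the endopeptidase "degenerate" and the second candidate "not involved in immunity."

Both negative labels rest on prey from the producer's own species, which may resist a functional domain even without immunity. Few cases are documented, so test before submitting.

1. Express each domain in laboratory E. coli, exporting the endopeptidase to the periplasm, because the second prey must be susceptible.
2. Identify the attacker's effectors from wild-type and secretion-deficient secretomes and delete them all, keeping immunity and structural genes. Otherwise, unrelated killing will conceal protection.
3. Confirm Hcp secretion and killing no greater than a secretion-deficient mutant's, to show that the machinery works and the background is gone.
4. Supply an empty vector, the full effector, or either truncation with its whole secretion domain. Verify secretion so that negatives are interpretable.
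5. Challenge E. coli and deleted kin carrying neither, either, or both candidates, initially at four attackers per prey for four hours on agar. Compare log counts within species, since their growth differs.
6. Annotate a pair wherever just one gene blocks a truncation. If neither species dies, try other prey or conditions before writing "degenerate," because E. coli can also resist.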